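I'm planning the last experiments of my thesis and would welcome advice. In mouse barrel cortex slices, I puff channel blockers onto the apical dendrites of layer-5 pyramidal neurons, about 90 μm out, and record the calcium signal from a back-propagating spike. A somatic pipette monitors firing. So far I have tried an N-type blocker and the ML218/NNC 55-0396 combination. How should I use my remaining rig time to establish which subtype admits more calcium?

Your only voltage reading is somatic, yet the drugs land on the dendrite. There, the T-type combination can reduce spike height, while N-type block can prolong the spike through lost BK activation and even increase calcium. Subtraction then misranks the sources.

Spend your time imaging voltage at 90 μm with identical puffs, since these effects are not found consistently and need checking in your slices. Wherever calcium climbs or spikes broaden early, pretreat with 1 μM iberiotoxin and measure the blocker's fractional reduction against that broadened-spike baseline. Wherever spikes shrink, withhold the ranking and try a chemically unrelated blocker.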